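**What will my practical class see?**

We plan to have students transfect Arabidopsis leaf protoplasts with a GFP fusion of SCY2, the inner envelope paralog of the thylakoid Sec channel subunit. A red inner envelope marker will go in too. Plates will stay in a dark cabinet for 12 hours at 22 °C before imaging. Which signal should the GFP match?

**Best answer**

A membrane protein that needs sorting after import invites caution, since interrupted transport can leave it displayed in the wrong place. That happens to the thylakoid subunit, SCY1, which stays stromal in dark protoplasts, probably because its insertion needs a light-driven proton motive force.

However, that problem concerns delivery to thylakoids. Your protein belongs to the inner envelope and is known to localize correctly in darkness.

Use the cabinet as planned. Students should see GFP at the chloroplast rim, closely following the red marker. Have them correlate it with both other channels, expecting roughly 0.85 with the marker and only about 0.25 with chlorophyll.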